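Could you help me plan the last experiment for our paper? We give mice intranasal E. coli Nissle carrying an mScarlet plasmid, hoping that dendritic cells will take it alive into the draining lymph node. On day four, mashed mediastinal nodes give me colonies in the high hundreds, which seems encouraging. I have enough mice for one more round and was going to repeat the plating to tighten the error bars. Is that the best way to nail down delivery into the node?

I would plate only half and use the rest to locate the bacteria. Counts like yours can arise almost entirely from the capsule and attached lymphatic vessels, and tighter error bars won't distinguish that from entry.

Take the imaging nodes on day four with their surroundings attached. Fix them in 4% paraformaldehyde, then move them to 30% sucrose, allowing 24 hours at 4°C for each. Cut 10 µm frozen sections lengthwise at several depths. Imaging a tenth of a node containing 700 bacteria should reveal about 70.

Stain with B220, CD3 and DAPI, and scan each section from edge to edge at 40×. Above all, record where every intact bacterium lies: surrounding tissue, capsule or subcapsular sinus, B-cell zone or T-cell zone. Give those totals and the lymphoid fraction per mouse. Run a nonfluorescent Nissle control, and check plasmid retention on nonselective agar.

Bacteria within the zones, together with positive plates, support live delivery on that day. A purely peripheral signal shows only drainage. Adding CD11c can suggest carriage by dendritic cells, although it won't prove it.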